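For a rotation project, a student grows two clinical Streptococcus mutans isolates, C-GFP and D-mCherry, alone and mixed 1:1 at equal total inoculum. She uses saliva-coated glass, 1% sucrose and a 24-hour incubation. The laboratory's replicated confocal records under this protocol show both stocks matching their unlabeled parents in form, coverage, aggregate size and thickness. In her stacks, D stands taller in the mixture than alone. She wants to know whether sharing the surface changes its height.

1. When could a reporter mislead her?

It could if its structural effect were untested in that isolate and those conditions. An mCherry construct can aggregate one isolate yet spare another, and biomass assays cannot rule that out.

2. Does she need additional strains?

No. These very stocks already match their parents by imaging under her protocol.

3. How should she proceed?

She should compare D-mCherry's height alone and mixed across independent experiments, checking side views. A consistent increase beyond replicate variation can be reported as an effect of coculture.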